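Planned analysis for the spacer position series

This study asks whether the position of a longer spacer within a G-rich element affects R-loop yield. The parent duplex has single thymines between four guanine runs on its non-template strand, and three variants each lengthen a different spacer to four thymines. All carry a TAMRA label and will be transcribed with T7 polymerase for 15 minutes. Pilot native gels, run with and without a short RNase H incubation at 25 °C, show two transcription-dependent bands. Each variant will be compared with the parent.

Take the primary outcome from undigested samples, summing the two R-loop bands as a percentage of all directly excited TAMRA signal in the lane. The parent probably forms the most stable G-quadruplex, so its R-loops are likeliest to withstand a short digest. Scoring only digestible material could make the variants look more productive merely because they are easier to cut.

Establish band identity for every construct before comparing yields. Substituting 1 mM ITP plus 4 mM GMP for GTP should eliminate the pair, whereas 7-deaza-GTP plus GMP should spare the faster band. Fold an RNA-free reference in 100 mM KCl and 40% PEG-200, ramping down from 95 °C at 1 °C per minute. Withhold any band that aligns with this reference or remains with ITP, pending evidence that it contains RNA.

Tabulate each species at 15 minutes. As a secondary outcome, divide the faster band's lane share after digestion by its share beforehand. Such resistance has not appeared in every laboratory, so verify it with timed digests at 25 °C and 37 °C beside the reference.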